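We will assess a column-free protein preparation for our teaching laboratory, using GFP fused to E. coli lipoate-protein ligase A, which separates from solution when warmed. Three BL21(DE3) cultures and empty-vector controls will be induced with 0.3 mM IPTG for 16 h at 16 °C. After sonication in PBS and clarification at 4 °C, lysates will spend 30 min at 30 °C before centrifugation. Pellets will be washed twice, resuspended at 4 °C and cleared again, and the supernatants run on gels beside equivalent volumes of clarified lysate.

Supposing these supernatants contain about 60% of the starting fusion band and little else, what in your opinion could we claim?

This method selects for protein that changes solubility twice. The first cold spin removes debris and anything already insoluble. Warming brings the ligase fusion out of solution, allowing it to be pelleted while most host proteins stay in the supernatant. Washing, which should be done warm to retain the fusion, removes trapped lysate. Cooling then releases the fusion, and the last spin removes whatever fails to redissolve.

Could the 30 °C step simply be aggregating the protein irreversibly? A warm pellet alone would not distinguish that from reversible separation, but you are measuring the final cold supernatant. Irreversible aggregates that pelleted in the warm spin would pellet again in a comparable cold one. They might account for some of the missing 40%, along with incomplete capture and washing losses, but they cannot explain the 60% recovered.

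The comparisons suit the question. Empty-vector cultures help identify the fusion band and show which host proteins come through the procedure on their own. Three cultures show how repeatable the recovery is. Loading equivalent fractions of the lysate and product makes the band ratio a fair estimate of yield, provided staining is within its linear range.

You could therefore claim that one cycle of warming and cooling recovers about 60% of the GFP–ligase fusion from clarified lysate, in soluble form and with few other proteins detectable on the gel, without chromatography. You could also say that the temperature-driven separation is reversible for at least that fraction. Report the three individual recoveries and give purity as the fusion band's share of the total lane staining.

That would be a successful preparation and a good teaching practical. It needs little beyond a sonicator, water bath and temperature-controlled centrifuge, and students should be able to follow the green material into the pellet and back into solution.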